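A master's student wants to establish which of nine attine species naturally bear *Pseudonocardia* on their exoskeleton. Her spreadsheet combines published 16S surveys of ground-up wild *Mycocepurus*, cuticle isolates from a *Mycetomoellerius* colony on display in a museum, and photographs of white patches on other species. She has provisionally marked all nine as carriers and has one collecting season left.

**1. What do her records establish?**

None establishes natural cuticular carriage. The museum ants may have acquired bacteria that wild conspecifics lack. Long retention of native strains in *Acromyrmex* cannot vouch for another genus. The ground-up ants may have carried *Pseudonocardia* in their guts, and gut and cuticular forms share a 97% 16S cluster. White patches identify no genus.

She should audit every record for time in captivity, tissue, detection method and colony replication. Species supported only by these kinds of evidence become unknown, since accepting them could inflate the host range.

**2. How should she collect and score new material?**

She should preserve newly emerged workers and foragers at the nest, because abundance changes with age, and cover several colonies per species. She should sequence dissected propleural plates and guts separately, avoiding culture because it can magnify rare strains. Cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria each get a column.

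Consistently positive field cuticles mean presence. Adequately sampled negative ones mean absence, and a conflicting museum positive is reported as probable acquisition in captivity. Traces must be judged against blanks and known field carriers. Dominance is unnecessary, since Actinobacteria usually supply under a quarter of field reads.

**3. How can she tell whether the scores are secure?**

With no positives among n independent colonies and reliable detection, the 95% upper bound on prevalence is 1 − 0.05^(1/n). Five negative colonies still allow about 45%. Absence covers only the populations and body sites sampled, and blooms can lie outside the plates, as in *Apterostigma dentigerum*.

She should see whether conflicts vanish under stricter evidence criteria, analyze rarefied and unrarefied counts, and code sporadic carriers both ways. Evidence on acquisition is thin, so she can test it by comparing the same colonies at collection and after captivity.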